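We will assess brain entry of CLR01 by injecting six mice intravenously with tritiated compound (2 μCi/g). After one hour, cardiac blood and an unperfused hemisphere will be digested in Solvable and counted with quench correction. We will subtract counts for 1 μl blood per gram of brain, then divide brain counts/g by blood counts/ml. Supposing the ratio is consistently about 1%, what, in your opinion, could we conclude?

An unperfused hemisphere contains both brain tissue and the blood in its vessels, and scintillation counting cannot distinguish tritium in the two. Mouse brain holds roughly 10–30 μl of blood per gram, depending on collection. A compound that never left the circulation would therefore give a brain-to-blood ratio of roughly 1–3%.

The proposed subtraction of 1 μl/g is at least about tenfold too small and removes only 0.1 percentage points. A corrected ratio of 1% means that the total signal equals about 11 μl of blood per gram, which vascular blood alone could supply. Consistency across six mice would not help, because all share the same bias.

This result would not demonstrate brain entry of CLR01. It would indicate that any entry at one hour is small, without excluding it. Perfuse the animals before collecting the brain, or measure residual vascular volume in each with a marker such as separately labelled albumin. If an excess remains, use chromatography to establish that the tritium is still in intact CLR01.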